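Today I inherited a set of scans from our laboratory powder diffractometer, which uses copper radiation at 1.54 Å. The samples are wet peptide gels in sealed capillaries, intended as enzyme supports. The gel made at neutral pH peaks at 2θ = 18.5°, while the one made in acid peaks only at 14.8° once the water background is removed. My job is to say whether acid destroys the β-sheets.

The natural first move is to track the strand peak and answer yes. Bragg's law, d = λ/(2 sin θ), gives me 4.8 Å at neutral pH and 6.0 Å in acid. But rearranged β-sheets can lose that reflection on any instrument, and 6.0 Å might be their stacking distance, although it is tighter than the textbook 8–12 Å. That assignment is unproven without aligned samples. Before answering, I will check for a strong, narrow infrared band near 1620 cm⁻¹, using trifluoroacetate-free D₂O gels of matching acidity, concentration, counterion and age.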